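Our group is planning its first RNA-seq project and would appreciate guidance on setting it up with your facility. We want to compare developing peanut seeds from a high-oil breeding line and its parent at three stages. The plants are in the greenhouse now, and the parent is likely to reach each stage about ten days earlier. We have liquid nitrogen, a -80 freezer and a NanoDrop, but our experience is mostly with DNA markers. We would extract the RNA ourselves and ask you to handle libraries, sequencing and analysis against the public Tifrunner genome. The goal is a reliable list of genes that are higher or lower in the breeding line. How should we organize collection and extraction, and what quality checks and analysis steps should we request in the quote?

Match samples by developmental stage, tagging pegs and confirming maturity by seed size and pod mesocarp color. Collect four biological replicates per line and stage (24 samples), each from separate plants, at the same time of day. Remove seed coats consistently and freeze immediately.

Practice on spare seeds using CTAB, chloroform and lithium chloride, which handles oil and polysaccharides well, then treat with DNase. Extract after all harvests, mixing lines and stages across batches. Aim for 1 µg, with both NanoDrop ratios near 2.

Request fluorometric quantification, integrity checks (RIN 7 or higher), and stranded poly(A) libraries prepared together, with 30 million 150-base read pairs each. Analysis should include rRNA and mapping rates, PCA, Salmon quantification to handle peanut's similar subgenomes, and DESeq2 comparisons within each stage at 5% FDR. Ask that any gene models matching rRNA sequences be listed separately and removed before normalization, since uneven rRNA carryover can make them look higher or lower in one line.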